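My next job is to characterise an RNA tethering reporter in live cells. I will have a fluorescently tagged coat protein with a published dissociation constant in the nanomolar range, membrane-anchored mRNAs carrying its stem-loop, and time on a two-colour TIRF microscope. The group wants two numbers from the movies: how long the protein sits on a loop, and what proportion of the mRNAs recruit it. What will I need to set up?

The usual approach would be to take occasional frames and accept only spots that stay together for a long time. That assumes tight binding means long binding, which I cannot assume. Tandem PP7 coat protein has nanomolar affinity, yet on one loop of anchored mRNA in U-2 OS cells it stays about 3.6 s. With visits like those I would miss most events and might reject a good reporter. Other proteins and cells may differ, so I need my own value.

I'll start with dwell, using one loop so that each visit belongs to one site. With a HaloTag, about 1 nM JFX-646 ligand and 100 ms exposures make a reasonable pilot. A typical visit has to last several frames, or I shorten the interval. I'll split the traces into on and off states and work from the on-times. The waits between them change with protein concentration, and unlabelled protein could be sitting there in the dark.

Next I have to justify calling a vanished spot a departure. I need the RNA still in view, a laser series covering about eightfold in power, and a loop with around a tenth of the affinity. If dwell shrinks with power, I'll cut the light and quote a lower bound. If it stays level and shrinks on the weak loop, I'll quote an approximate residence time.

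Recruitment gets its own acquisition. My starting point is 100 nM ligand, 500 ms for protein and 300 ms for RNA, every 2 s for 5 min. One colocalisation of 8 s or more makes an mRNA positive, provided RNA without the loop scores almost nothing. That percentage says nothing direct about time occupied. The 8 s rule must also stay out of my dwell analysis, since at a 3.6 s mean it discards nearly nine visits in ten.

I'll book the fast pilot first and fix the other timings once I have seen it.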